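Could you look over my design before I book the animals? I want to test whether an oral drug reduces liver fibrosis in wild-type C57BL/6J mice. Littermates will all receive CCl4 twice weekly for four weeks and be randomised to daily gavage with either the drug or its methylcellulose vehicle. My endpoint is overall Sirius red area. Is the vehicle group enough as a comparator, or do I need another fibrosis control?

Your vehicle group is the right comparator. An additional control matters in dual-recombinase ablation, where mice carrying Alb-DreERT2 and a double-stop diphtheria toxin receptor allele develop very mild zone 1 and 2 fibrosis after four weeks of CCl4, tamoxifen and toxin, even without the subset driver. A control lacking the Alb driver misses that background.

Your animals are wild type, with no drivers or receptor allele, and they receive no diphtheria toxin. The groups differ only in the drug, so any scarring related to CCl4, gavage or methylcellulose is already represented in both.

Randomise within litter and sex, and balance treatments across cages. Match gavage volume and timing, and collect every liver at the same interval after the last CCl4 dose. Sample the same lobes, stain both groups together, and measure coded sections with one threshold, excluding the capsule and large vessels consistently. Treat each mouse as one observation and report the difference in mean stained area with its confidence interval. Go ahead and book the two groups as planned.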